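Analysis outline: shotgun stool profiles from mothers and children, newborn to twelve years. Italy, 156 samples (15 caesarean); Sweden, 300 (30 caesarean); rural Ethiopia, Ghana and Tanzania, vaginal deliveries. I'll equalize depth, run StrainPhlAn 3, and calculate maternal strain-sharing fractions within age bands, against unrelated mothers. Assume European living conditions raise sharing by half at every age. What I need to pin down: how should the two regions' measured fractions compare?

StrainPhlAn compares the dominant strain of each species that has enough marker coverage in both samples. The sharing fraction is the number of matching strains divided by the number of species that could be compared. Equalizing depth puts the cohorts on a similar footing for detection, and unrelated mothers show how often strains match simply because they circulate locally. Age bands matter because maternal sharing is generally high in infancy and falls as children acquire strains elsewhere.

Delivery mode differs between the regions, so could caesarean births produce or hide the difference? They account for 15 of 156 Italian samples and 30 of 300 Swedish samples, about 10% in each. Caesarean delivery reduces early transfer of maternal gut strains, so it would pull the European value down and could not create a European excess.

Its size is also limited. Suppose, as an extreme, that caesarean-born children shared no strains with their mothers at all. The European mean would fall by a tenth, taking the ratio from 1.5 to 0.9 × 1.5 = 1.35. Erasing the difference would require a third of the European samples in an age band to be caesarean, all with zero sharing. In practice these children do acquire maternal strains, and the deficit fades over the first few years. With caesarean samples spread reasonably across ages, the effect is a small dip in the youngest bands and very little thereafter. The comparison can go ahead as outlined.

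The European mother–child fractions should therefore be higher in every age band, at roughly 1.5 times the African values, or perhaps nearer 1.4 in newborns, subject to sampling scatter. For illustration, an African fraction of 20% would correspond to about 28–30% in Europe, with unrelated pairs well below the true pairs in both regions.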